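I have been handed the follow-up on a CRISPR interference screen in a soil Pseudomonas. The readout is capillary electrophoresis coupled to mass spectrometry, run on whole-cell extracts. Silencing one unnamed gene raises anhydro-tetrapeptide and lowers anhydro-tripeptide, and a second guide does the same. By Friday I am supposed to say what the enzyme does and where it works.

These fragments were wall before they were soluble, whatever instrument detects them. Silencing a periplasmic L,D-transpeptidase could therefore shift them just as silencing the cytoplasmic L,D-carboxypeptidase would. I'll search the runs for UDP-MurNAc-tetrapeptide, which should accumulate if cytoplasmic trimming fails. I'll also digest sacculi, because losing 3-3 cross-links and tripeptide stems would implicate a transpeptidase. Then I'll compare targeting and control guides in an ampG deletion, sampling cells and medium. With import blocked, a cytoplasmic enzyme's effect should vanish, while a periplasmic one's should persist. Until then, both assignments stay open.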